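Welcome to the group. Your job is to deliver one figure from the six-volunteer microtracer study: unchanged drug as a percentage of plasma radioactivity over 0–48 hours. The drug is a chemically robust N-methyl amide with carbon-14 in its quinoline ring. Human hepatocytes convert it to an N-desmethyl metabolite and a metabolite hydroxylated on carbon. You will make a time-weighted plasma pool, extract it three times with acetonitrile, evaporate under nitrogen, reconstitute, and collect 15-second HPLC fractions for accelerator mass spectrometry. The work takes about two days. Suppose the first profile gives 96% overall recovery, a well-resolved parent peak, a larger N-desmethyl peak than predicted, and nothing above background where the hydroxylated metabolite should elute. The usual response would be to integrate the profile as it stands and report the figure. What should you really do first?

We need the parent's share of all plasma radioactivity, so the odd metabolite pattern matters only if whatever caused it could move carbon-14 into or out of the parent peak, or out of the total.

Could we have lost the hydroxylated metabolite in the pellet or during evaporation? With 96% overall recovery, there is little room for that. If parent were, say, half of the recovered label, assigning the missing 4% entirely to metabolites or entirely to parent would give 48% or 52%. Nor does demethylation hide material from us, because the label is in the quinoline ring and stays with the product.

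Could the metabolite have changed during two days of handling? That is plausible. If the hydroxylated carbon is the N-methyl carbon, we have an N-hydroxymethyl amide, which can survive long enough to be seen in a hepatocyte incubation and yet shed formaldehyde to give the N-desmethyl compound. That would explain both surprises, although so could a simple difference between what hepatocytes make and what circulates. But let us follow the label. It would pass from one metabolite peak to another, leaving both the parent and the total unchanged. We would worry about an N-oxide or a labile conjugate that could revert to drug, but a carbon hydroxylation will not reverse in this workup. The opposite route, parent turning into the desmethyl compound on the bench, is not credible for a robust amide in acetonitrile under nitrogen.

Might the missing metabolite be sitting under the parent? The parent peak is well resolved, and we know the hydroxylated compound should elute elsewhere, so an empty position gives us no good reason to suspect that. Repeating the profile with a gentler workup might tell us how the metabolites were divided in the volunteers, but it would spend plasma and instrument time on a question that does not affect our figure.

So we integrate the profile as it stands and report unchanged drug as a percentage of plasma radioactivity, with the 96% recovery alongside. I am confident that nothing else needs doing first.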